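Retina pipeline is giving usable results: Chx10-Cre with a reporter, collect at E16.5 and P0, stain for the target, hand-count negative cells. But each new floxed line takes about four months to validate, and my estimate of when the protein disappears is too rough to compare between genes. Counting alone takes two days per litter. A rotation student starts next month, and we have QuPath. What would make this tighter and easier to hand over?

I'd automate the counting first, then add earlier ages, because Chx10-Cre is active by about E11 and E16.5 may miss most of the decline.

1. Fix one protocol for fixation, section thickness (say 12 µm), retinal position and exposure. Include a Cre-positive, non-floxed control in every batch.
2. In QuPath, outline the retina, detect nuclei on DAPI, and classify by reporter and target intensity. Try StarDist if crowded nuclei merge. Check against a few hand-counted litters, then save it as a batch script.
3. Measure target intensity in reporter-positive cells relative to reporter-negative neighbors in the same layer. This driver's mosaicism provides an internal control, though reporter and target don't always recombine together.
4. Collect at E12.5, E14.5, E16.5 and P0, with three or four mutants per age from at least two litters. Compare genes by the age at half-maximal loss, treating each animal as one replicate.
5. Shorten breeding by maintaining Cre with a homozygous reporter, and test antibodies while you wait. Two generations will still take most of those four months, so run lines in parallel.

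If you need to separate slow deletion from slow protein turnover, add BaseScope against the floxed exon.

Give the student a one-page protocol and an already counted litter, blinded, to reproduce first. Set up timed matings now so tissue is waiting.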